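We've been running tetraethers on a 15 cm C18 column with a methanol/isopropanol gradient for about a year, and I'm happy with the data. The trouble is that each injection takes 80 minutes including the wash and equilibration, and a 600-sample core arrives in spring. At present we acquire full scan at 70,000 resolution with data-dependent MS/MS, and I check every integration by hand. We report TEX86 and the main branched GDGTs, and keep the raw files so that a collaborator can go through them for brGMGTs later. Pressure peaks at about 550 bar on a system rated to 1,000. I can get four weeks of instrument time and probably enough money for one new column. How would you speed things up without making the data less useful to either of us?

I'd keep the column chemistry and length, raise the flow by half, and shorten every gradient step by a third. That preserves selectivity and gives 53 minutes at about 825 bar. Trim spare wash and equilibration to reach 48, and 700 injections, including controls, take just over 23 days.

Spend the money on an identical spare, or a 10 cm version if pressure proves troublesome. Keep full scan and MS/MS for your collaborator, aiming for 12 full scans per peak.

First, compare ten extracts under both methods, retuning the source gas. Check your indices, and have your collaborator confirm that brGMGTs separate from their cyclic brGDGT isomers. If they merge, slow that segment. BrGMGT-1a can elute just after brGDGT-1a, sometimes as a double peak, so put m/z 1019.994 on an inclusion list to stop its stronger neighbour taking the MS/MS scans. Automate integration, reviewing flagged peaks, and run a reference every 20 samples.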